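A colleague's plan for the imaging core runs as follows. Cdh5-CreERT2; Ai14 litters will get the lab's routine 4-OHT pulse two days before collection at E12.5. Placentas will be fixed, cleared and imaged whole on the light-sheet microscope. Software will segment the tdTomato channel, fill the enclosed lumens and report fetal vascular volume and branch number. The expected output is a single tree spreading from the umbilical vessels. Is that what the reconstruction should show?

The volume to be segmented includes the maternal blood spaces of the labyrinth, and at these stages their borders carry tdTomato too. Besides fetal endothelium and hematopoietic progenitors, this driver labels sinusoidal trophoblast giant cells and syncytiotrophoblast layer I. Imaging in three dimensions does not change which cells are red.

Expect two interwoven networks, which the software may well fuse into one. Filling every red-bordered lumen will add maternal blood space to the fetal volume and make the branch count unreliable. Also expect strong signal in the decidua, from invasive trophoblast around maternal vessels.

I recommend these revisions.

1. Before clearing, reserve tissue for sections from pulsed Cre-positive placentas and their Cre-negative littermates. The latter will show how much signal is background or reporter leak.
2. Stain the sections for tdTomato with MCT1 (1:200) and Endomucin (rat at 1:100 or goat at 1:200).
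3. Record trophoblast as labeled if MCT1-positive, Endomucin-negative cells show signal that depends on Cre.
4. Use confocal microscopy with MCT1 and MCT4 (1:200) to distinguish the two thin syncytial layers. Expect the MCT4-positive layer II to lack tdTomato, which is why a check with that marker alone would wrongly pass the plan.
5. Add Endomucin staining to the cleared specimens. The dilutions above are for sections, so confirm that antibody reaches the center, and use slices if it does not.
6. Build the fetal vessel mask from Endomucin, then measure tdTomato within it.

Segmentation from the reporter alone would be acceptable only in samples shown to have good endothelial labeling and none in MCT1-positive cells. That is not the expected outcome for this cross and schedule, so book the microscope for both channels and calculate volume and branching from the Endomucin mask.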